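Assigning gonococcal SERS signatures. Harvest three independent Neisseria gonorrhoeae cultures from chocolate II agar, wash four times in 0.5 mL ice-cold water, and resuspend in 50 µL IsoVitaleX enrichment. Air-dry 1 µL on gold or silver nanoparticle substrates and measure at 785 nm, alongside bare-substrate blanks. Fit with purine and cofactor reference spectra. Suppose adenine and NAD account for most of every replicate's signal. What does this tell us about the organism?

Both assigned molecules could come from outside the cells. Carryover from chocolate agar is one route, but if each wash leaves roughly 10 µL of 500 µL, four washes dilute soluble material several millionfold. That contribution should be negligible.

The resuspension step matters far more, because IsoVitaleX itself contains about 1 g/L adenine and 0.25 g/L NAD, and it is added after washing. A 1 µL spot therefore delivers roughly 7 nmol of adenine and 0.4 nmol of NAD. By comparison, a generous ten million cells, each roughly 0.5 fL with millimolar metabolite pools, contain only about 5 to 10 pmol of such a compound, and only part would reach the metal. The supplement supplies tens to a thousand times more.

The surface also saturates. A few square millimetres of substrate hold roughly tens of picomoles as a monolayer, so the added adenine, which binds strongly and scatters intensely, can compete bacterial metabolites off the enhancing sites. Bare-substrate blanks contain no supplement and would look clean, while all three cultures would agree because they share the same additive.

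The result therefore says essentially nothing about the organism, and is most likely the spectrum of IsoVitaleX. Resuspend the washed cells in water and spot them promptly to limit autolysis. Run IsoVitaleX alone and the final wash supernatant alongside them. Only adenine or NAD features that persist without the supplement, and are not explained by medium carryover, should be assigned to the gonococcus.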